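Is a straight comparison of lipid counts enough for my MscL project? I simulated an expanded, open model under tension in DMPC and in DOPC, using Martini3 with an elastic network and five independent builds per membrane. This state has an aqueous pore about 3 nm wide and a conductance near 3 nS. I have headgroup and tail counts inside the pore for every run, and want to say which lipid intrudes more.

These counts arise as lipids wander into space that water would otherwise occupy, so they depend on the model getting hydration right. If a pore ought to dry out but Martini3 keeps it wet, both occupancy and the ranking of membranes can mislead, and you must also simulate it with water excluded. Your wide, conducting pore is supposed to contain water, so yes, compare directly. Use the same counting region throughout, average headgroups and tails separately for each build, and report the differences with uncertainty across builds.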